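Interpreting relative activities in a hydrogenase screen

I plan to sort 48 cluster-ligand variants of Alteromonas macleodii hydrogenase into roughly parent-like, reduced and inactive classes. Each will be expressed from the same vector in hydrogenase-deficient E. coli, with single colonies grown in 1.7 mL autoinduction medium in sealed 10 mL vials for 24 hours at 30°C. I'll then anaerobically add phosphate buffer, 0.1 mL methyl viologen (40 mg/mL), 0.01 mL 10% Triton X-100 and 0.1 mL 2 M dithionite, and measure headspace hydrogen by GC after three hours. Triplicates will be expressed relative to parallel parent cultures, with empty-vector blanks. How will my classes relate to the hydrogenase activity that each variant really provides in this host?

Your classes should track the activity each variant provides in this host well, with only borderline variants likely to be misplaced. Triton lets reduced methyl viologen reach the enzyme, the deficient host and blanks take care of background, and parallel parent cultures account for batch variation.

A three-hour endpoint could make reduced variants look parent-like if reductant ran out. However, 200 µmol of dithionite can supply up to roughly 200 µmol of hydrogen, far more than a small culture expressing this enzyme should make, and it continually regenerates the viologen. The ratios therefore reflect total viologen-driven activity, combining expression, maturation and turnover, with "inactive" meaning indistinguishable from empty vector.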